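A spore biologist would naturally assume that the best control for a calcium signal has no calcium at all. But I read that chelation probably also removes a trace cofactor, so germination fails for an additional reason and the signal looks essential.

Biochemists make a similar assumption about changing phosphorylation sites to alanine. Nearby binding motifs can suffer as well, probably because their partners grip the flanking residues. What I take from both is that a supposedly clean removal can charge two losses to one account.

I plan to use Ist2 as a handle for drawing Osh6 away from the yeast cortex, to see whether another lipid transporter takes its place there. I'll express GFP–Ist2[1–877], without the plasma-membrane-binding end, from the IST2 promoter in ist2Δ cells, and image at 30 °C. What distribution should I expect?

I too am removing something and trusting the rest to carry on. Cortical attachment is my equivalent of the signal or the phosphate, while a sound Ist2 molecule is my cofactor or binding motif. If I lose both, I could credit any change at the cortex to moving Osh6 onto the ER, when I had really disabled its partner.

The parallels can't predict the picture, but what is known of Ist2 suggests that I may see misplaced, aggregate-like spots instead of an even ER. A substitute plasma membrane anchor rescues the protein, so its disordered tail probably can't be left free. Since labs have had differing outcomes, I'll examine several transformants beside full-length Ist2 and an ER marker.

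If spots recur, re-anchoring won't help me, as it sends Osh6 back to the cortex. I'll try the untested route of grafting residues 704–761 onto another ER protein with a 40-residue spacer, then look for Osh6 around the nucleus.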